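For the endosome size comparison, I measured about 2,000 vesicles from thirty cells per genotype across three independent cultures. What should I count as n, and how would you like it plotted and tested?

Your n is three per genotype, the independent cultures. Vesicles within a cell, and cells within a culture, aren't independent, so counting them as n would exaggerate significance.

- Take the median vesicle size for each cell, since sizes are usually skewed, then average those within each culture.
- Draw a SuperPlot, with cells as small dots coloured by culture and the three culture means as large symbols on top.
- Compare the culture means with a two-tailed t-test, paired if the genotypes were grown and imaged side by side, or Welch's if not. For more than two genotypes, use ANOVA, with experiment as a block if matched, and Dunnett's comparisons against control.

Report the difference with its 95% confidence interval, and give vesicle, cell and culture counts in the legend. Avoid Mann-Whitney, which cannot reach a two-sided p below 0.05 with three per group.

A mixed model on log size, with cells nested within cultures, is a good alternative if cell counts are very uneven. If you suspect only a subset of endosomes is enlarged, add cumulative distributions for each culture, because medians can hide that.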